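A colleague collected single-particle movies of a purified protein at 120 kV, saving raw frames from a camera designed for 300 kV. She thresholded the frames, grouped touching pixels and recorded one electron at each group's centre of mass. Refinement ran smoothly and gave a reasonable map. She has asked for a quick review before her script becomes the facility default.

Taking the centre of mass is standard, but at this voltage it misplaces events covering five or more pixels, probably because weak backscattered charge drags it from the entry point. Even the brightest pixel is clearly better for those events. Best of all, she should share each large event's single count equally among its pixels, which damps noise from uncertain positions, and leave smaller events at their centres of mass. Support comes from only one camera model, so she should compare half-map correlations under fixed alignments before changing the default.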